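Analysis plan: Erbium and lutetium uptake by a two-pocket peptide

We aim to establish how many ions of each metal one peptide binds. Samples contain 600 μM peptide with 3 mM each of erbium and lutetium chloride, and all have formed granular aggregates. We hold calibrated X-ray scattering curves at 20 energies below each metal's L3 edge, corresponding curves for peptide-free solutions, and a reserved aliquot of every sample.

The primary outcome at each edge will be x, the metal ratio within the peptide phase alone. Granules may concentrate unbound salt that background subtraction leaves behind, and a homogeneous sphere would count it as bound, potentially inflating the outcome by an order of magnitude.

We will therefore fit spheres with lognormal radii comprising peptide·Lnₓ, a separate LnCl₃ phase and water. Each solute will have its own volume fraction φ, density d, formula mass M and electron count Z, giving:

nᵢ = φᵢdᵢN_A/Mᵢ

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³)

n_Ln = xn₁ + n₂

The nonresonant, cross and resonant terms extracted from each energy series will be fitted jointly to Δρ²P, Δρ·n_Ln·P and n_Ln²P, where P describes absolute sphere scattering at unit contrast. We will vary x, particle concentration, both densities, both fractions, mean radius and width.

Because the phases share a form factor, we will present chi-squared profiles for x and their sensitivity to parameter bounds. Fits requiring more metal than was supplied will be rejected. The salt phase is inferred, so reserved aliquots will be pelleted, washed and redispersed for ICP-OES and ultraviolet absorbance. Those measurements will take precedence wherever profiles are flat.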